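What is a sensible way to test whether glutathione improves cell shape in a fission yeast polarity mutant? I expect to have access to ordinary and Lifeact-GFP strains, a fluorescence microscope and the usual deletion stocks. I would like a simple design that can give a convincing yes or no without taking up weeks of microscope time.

Most people would take the Lifeact-GFP mutant, add glutathione and look, since that shows actin and shape together. It can give you a misleading no.

In S. pombe hob3∆ at 30°C, the reporter comes with a milder shape defect, even though actin patches remain dispersed. Once the degrading enzyme gene dug1 is also deleted, glutathione narrows untagged cells to approximately wild-type width, but tagged cells look no different. Lifeact may leave little to correct, or there may be changes that only measurement would catch. With another mutant, treat this as something to check.

Start with three untagged strains: wild type, your mutant, and your mutant lacking dug1. The last is essential, because even untagged hob3∆ does not narrow with the enzyme intact. Give every strain an untreated control. The deletion alone corrects much of the hob3∆ defect, so comparing a treated double mutant with an untreated single mutant would credit glutathione with the deletion's work.

Grow the strains in liquid EMM2, with and without 1 mM glutathione, for 16 hours at 30°C, in three biological replicates. Stain with calcofluor and measure width at the septum. Record septum shape and staining intensity as separate scores. Within each strain, subtract treated width from untreated width to get the rescue, and use wild type to judge how close to normal the cells come.

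If any conclusion will depend on tagged cells, grow the tagged double mutant alongside, with and without glutathione, and measure it identically. Untagged rescue minus tagged rescue, with a confidence interval, estimates masking. Should the tag shift the baseline or response, try phalloidin on untagged cells first for viewing actin. Lifeact is still useful for large patch changes, such as their restoration by the dug1 deletion.

Spend your microscope time on the six untagged conditions, and let their widths decide the answer.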